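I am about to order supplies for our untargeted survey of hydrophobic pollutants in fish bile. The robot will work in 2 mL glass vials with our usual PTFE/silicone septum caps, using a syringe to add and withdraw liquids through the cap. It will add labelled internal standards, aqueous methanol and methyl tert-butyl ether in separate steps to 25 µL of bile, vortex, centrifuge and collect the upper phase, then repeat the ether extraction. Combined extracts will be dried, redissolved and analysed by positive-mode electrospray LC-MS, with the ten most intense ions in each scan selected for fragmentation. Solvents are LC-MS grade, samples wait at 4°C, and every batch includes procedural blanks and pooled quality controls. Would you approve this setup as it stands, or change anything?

Before I order, I want to follow a sample through and see what could be lost or added. Many pollutants enter bile as polar conjugates, which ether will extract poorly, and positive electrospray misses some very nonpolar compounds. Those limit the survey's scope, but do not invalidate what it detects. Bile salts could suppress ionisation, though much of that load should stay in the aqueous phase, and my labelled standards will help reveal suppression. Glass and LC-MS solvents take care of the obvious contamination sources.

The cap looks equally harmless, since only PTFE faces the liquid. But that is true only until the first injection. The robot pierces it for the standards, the methanol and the ether, and only then vortexes. By that point the barrier has several holes, and ether can splash into the silicone behind it. Ether swells silicone and extracts siloxane oligomers. More punctures and a second extraction follow, and drying concentrates whatever is nonvolatile. Our usual good behaviour from these caps would tell me little if it comes from a single puncture just before injection.

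Would that contamination matter? Siloxanes are hydrophobic, so they should follow my analytes into the upper phase, and they ionise well in positive mode, giving series about 74 mass units apart. They could suppress trace pollutants and occupy many of the ten fragmentation slots. Blanks would let me flag those peaks, but subtraction cannot recover spectra that were never acquired. Pooled controls could look reassuringly consistent while sharing the problem. An exclusion list would free some slots without curing suppression, and keeping samples at 4°C would only slow the leaching.

I think substantial contamination is likely, although I cannot predict its level, and this is the cheapest moment to avoid it. I will switch the extraction vials to silicone-free closures, such as PTFE-only septa, replaced after piercing and before vortexing because they do not reseal. Before buying in bulk, I will run a few blanks through the full robot sequence to confirm that the replacements stay clean and retain the ether.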